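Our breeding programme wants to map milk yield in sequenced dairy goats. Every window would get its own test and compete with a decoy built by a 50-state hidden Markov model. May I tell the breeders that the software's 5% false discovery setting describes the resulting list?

First run the pipeline on a few hundred traits simulated from your goats' genotypes, planting detectable causal variants in a typical 200 kb region. Such decoys miss their error target in simulated European-like human sequencing with separate window tests. If that carries over to goats, 5% would flatter your list.

Record what proportion of each run's selected windows contains no planted variant, counting empty runs as zero. Average separately for common and rare variants. Quote 5% if neither average exceeds it beyond simulation error, and otherwise give breeders the simulated figures.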